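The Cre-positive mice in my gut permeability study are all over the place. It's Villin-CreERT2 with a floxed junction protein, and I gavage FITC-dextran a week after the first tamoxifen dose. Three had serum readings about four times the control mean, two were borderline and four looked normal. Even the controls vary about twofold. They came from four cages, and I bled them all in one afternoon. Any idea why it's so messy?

My best bet is uneven loss of the protein, with assay noise on top. Twofold variation among controls is common, so your three high mice are probably leaky, while the others may have recombined poorly or still have protein at day seven.

Stain for the protein in jejunum, ileum and colon, and compare that with each mouse's reading. Positive patches running up from the crypts suggest mosaic deletion, so check dosing (typically 75 mg/kg of fully dissolved tamoxifen daily for five days). Protein remaining only near villus tips or the colonic surface means you should wait longer. I'd test at day 14 anyway, if the mice stay well, which also lets tamoxifen's gut effects subside.

If loss is uniform, plot the readings by cage, sex and bleed order, since serum levels depend strongly on time since gavage. Check histology too, as the high mice may have secondary inflammation.

Next time, use co-housed, tamoxifen-treated Cre-negative littermates. Fast for four hours without bedding but with water, give 4 kDa FITC-dextran at 600 mg/kg, and stagger gavages so every mouse is bled at the same interval, usually four hours. Include undosed serum as a blank, and note haemolysis or difficult gavages. If the scatter persists, Ussing chambers will measure each segment's permeability independently of transit.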